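Anyone testing antibiotics would expect an injected drug to reach a catheter segment under a mouse's skin. From my reading, it probably doesn't get inside well: host cells block the unflushed tube, and an active drug can look inert unless the segment is slit open. What I take from this is that equal dosing needn't mean equal exposure.

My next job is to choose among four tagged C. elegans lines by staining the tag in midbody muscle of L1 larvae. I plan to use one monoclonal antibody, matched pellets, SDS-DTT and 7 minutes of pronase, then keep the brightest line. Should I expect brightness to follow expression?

I too would be dosing from outside and assuming arrival. Each larva is a closed tube with my target inside, so antibody could underreport the least permeable line. I might throw away my best expresser and keep whichever opens fastest.

Slitting solves the catheter problem mechanically, but my opening step itself varies. Seven minutes suits some strains, others take 15–30, and genotype is no guide, as the cause is unknown. I will therefore sample all four digests every few minutes, and end each with L-15 and serum when pieces of worm and loose cells start to build up. Then I'll fix and compare. A line that is still whole at 30 minutes and doesn't stain goes down as untested.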